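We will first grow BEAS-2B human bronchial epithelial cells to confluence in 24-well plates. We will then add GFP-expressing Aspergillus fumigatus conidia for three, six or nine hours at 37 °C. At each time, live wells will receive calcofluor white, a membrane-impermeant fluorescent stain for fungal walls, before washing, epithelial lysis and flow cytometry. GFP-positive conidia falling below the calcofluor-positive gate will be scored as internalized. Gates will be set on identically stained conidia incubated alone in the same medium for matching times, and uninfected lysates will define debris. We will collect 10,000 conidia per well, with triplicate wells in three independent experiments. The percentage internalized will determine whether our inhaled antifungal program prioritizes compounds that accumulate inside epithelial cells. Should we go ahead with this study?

Your readout treats weak calcofluor staining as proof that a conidium was inside a cell, so it matters what else could change its brightness. Dye reaching internalized conidia is a small concern, because live membranes exclude it during brief staining and you wash before lysis. Sampling error is also minor, since 10,000 events give a standard error of at most half a percentage point, and GFP with uninfected lysates should deal with debris.

The fungal wall is harder to dismiss. Calcofluor binds chitin and related polysaccharides, which in resting conidia lie beneath hydrophobin and melanin layers. As conidia swell and germinate over your three to nine hours, they expose and build more wall and become much brighter. The signal therefore reflects developmental stage as well as location.

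Your time-matched controls correct for that only if conidia develop equally quickly with and without epithelium. Airway cells alter nutrient availability and have antifungal defenses that can restrain germination without engulfment. Conidia alone could then swell and set a bright gate, while those on the monolayer's surface remain small and dim and are scored as internalized. If true uptake were 5 percent and a third of the external conidia fell below the gate, you would report about 37 percent. The error could grow as the controls germinate, mimicking progressive uptake, and every replicate would reproduce it.

I would not let the study as designed steer your program. I am fairly confident that this risk is real, though its size is unknown, and it would favor intracellular compounds even if most of the fungus were outside. First, define external conidia with a label less dependent on swelling, such as fluorescent streptavidin applied to chilled, intact monolayers exposed to prebiotinylated conidia. Second, confirm the resulting percentages by confocal imaging in a small pilot at all three times. Once those agree, run the full experiment.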